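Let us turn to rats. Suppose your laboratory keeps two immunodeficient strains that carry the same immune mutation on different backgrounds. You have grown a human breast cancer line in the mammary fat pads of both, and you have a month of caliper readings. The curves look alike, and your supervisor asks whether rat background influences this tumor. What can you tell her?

You can answer only for the fat pad. In mice, one breast line can reveal strain differences only under the skin, yet reveal a stromal gene's effect only in the fat pad. Either location can hide something. That evidence is limited, so check your rats directly. Randomize each strain between flank and fat pad, matching sex, age and cell dose. Fit log volume to strain, site, time and their interactions, giving each rat a random effect. Then test strain by site, and give her a strain ratio and confidence interval for each location.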